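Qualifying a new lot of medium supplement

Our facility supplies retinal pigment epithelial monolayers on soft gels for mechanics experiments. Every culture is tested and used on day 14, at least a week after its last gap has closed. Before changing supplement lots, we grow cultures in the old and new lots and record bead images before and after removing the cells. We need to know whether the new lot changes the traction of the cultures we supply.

1. Compare the lots directly on day 14. Several coverages are needed when a conclusion spans open and closed sheets, because control traction can fall sharply at closure and reverse a treatment's effect. Our cultures are tested and used only after closure, so that one state answers the question.

2. Run both lots together, with three gels each in at least three independent platings. Pairing prevents differences between platings from passing as lot effects.

3. Confirm closure and record cells per area during routine imaging. This documents the state tested and helps interpret any difference.

4. Calculate root mean square traction with the same reconstruction settings throughout, since smoothing changes its magnitude.

5. Average by gel, then by plating, because fields on one gel are not independent. Calculate ln(new/old) for each plating and a confidence interval for the mean.

6. Accept the lot if the whole interval lies within the tolerance agreed beforehand. Record the finding as applying to closed day-14 monolayers, so that users know its scope.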